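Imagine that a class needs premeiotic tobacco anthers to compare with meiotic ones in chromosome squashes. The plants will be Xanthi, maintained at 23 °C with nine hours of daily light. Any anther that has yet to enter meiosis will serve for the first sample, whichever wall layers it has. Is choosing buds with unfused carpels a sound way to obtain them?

An external marker works when every anther it admits meets the requirement. In Xanthi grown like this, unfused carpels accompany anthers from stage −7 to −5. That range includes the formation of the inner tapetum, so a sample required to lack a tapetum would need checking in sections.

Here the boundary is meiosis, which begins well after stage −5. Even the most advanced anther beside an open pistil is therefore premeiotic, and its inner tapetum makes no difference to the exercise. Select buds with unfused carpels and squash their anthers as usual.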